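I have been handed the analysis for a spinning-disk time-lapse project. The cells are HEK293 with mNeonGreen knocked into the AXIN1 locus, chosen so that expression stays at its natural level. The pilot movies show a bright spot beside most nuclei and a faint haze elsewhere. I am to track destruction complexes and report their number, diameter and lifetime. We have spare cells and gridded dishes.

Before tracking that spot, I need to know what it is. HEK293 cells make adenoviral E1B-55k, which collects endogenous AXIN1, APC, DVL2 and tankyrase into a perinuclear aggregate, usually one per cell and 1–4 µm wide. A knock-in gives no protection, so I could end up measuring an aggregate's lifetime.

Labs differ in how clearly they see these bodies, and location alone proves nothing, so I must check ours. I will film on gridded dishes, fix, stain E1B-55k and relocate the same cells. I will threshold against cells lacking it, segment in 3D and fill the holes, since E1B-55k forms a shell. Tracks ending in that mask get their own table, and I will exclude them before thresholding dim foci.

Next I will compare two independent E1B-55k siRNAs with a control, blotting at about 72 hours and scoring at least 100 cells each. Masking cannot free trapped AXIN1, so conclusions must also hold in a WNT-competent line without E1B-55k. I will measure the haze too, because native complexes may be too small to resolve.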